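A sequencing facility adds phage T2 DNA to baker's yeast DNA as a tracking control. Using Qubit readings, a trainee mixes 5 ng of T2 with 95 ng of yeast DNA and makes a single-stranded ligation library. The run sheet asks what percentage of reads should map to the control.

Question 1: Why is 5% probably wrong?

Answer: Like T4, T2 has glucosylated, hydroxymethylated DNA, which Qubit apparently undermeasures about threefold. The trainee probably added around 15 ng.

Question 2: What should the trainee enter?

Answer: Tripling the T2 mass and renormalizing gives 15/(15 + 95), or roughly 14%. The factor comes from T4, so it needs checking by comparing absorbance-to-Qubit ratios for clean T2 and unmodified DNA.

Question 3: Won't the modified DNA drop out of the library?

Answer: Single-stranded ligation recovers it fairly well, so the excess shows. Severe dropout is expected with multiple displacement amplification.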